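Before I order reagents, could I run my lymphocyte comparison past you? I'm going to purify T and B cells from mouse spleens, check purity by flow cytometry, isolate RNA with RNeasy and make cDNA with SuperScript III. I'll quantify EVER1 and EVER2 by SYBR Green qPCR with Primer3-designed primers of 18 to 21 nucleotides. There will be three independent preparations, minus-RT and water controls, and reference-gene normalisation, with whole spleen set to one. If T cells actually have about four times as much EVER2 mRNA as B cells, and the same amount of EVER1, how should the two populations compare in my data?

Let me think about what the signal represents. SYBR Green reports any double-stranded product, so I'd ask whether the primers for one EVER gene could amplify the other. If they did, EVER1 might appear raised in T cells, or the EVER2 difference might be diluted. But that would need both primers to bind the wrong transcript, facing each other at a short distance, with well-matched 3' ends. These paralogues are substantially diverged in nucleotide sequence, and 18 to 21 bases is an ordinary length for telling such genes apart. An unrelated target is similarly unlikely, and the usual sequence search and melt curve would generally reveal one. Your minus-RT and water controls cover genomic DNA, contamination and primer dimers. I see no reason to expect a distorted comparison.

That leaves the arithmetic. With near-doubling in each cycle, four times as much template crosses threshold two cycles earlier after reference-gene normalisation. Setting whole spleen to one divides both populations by the same number, so their ratio is preserved. Since spleen contains both cell types, it will probably fall between them for EVER2.

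You should see EVER2 about fourfold higher in T cells than in B cells, with a ΔCt about two cycles lower, and EVER1 about equal in the two, allowing for ordinary scatter among your three preparations.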